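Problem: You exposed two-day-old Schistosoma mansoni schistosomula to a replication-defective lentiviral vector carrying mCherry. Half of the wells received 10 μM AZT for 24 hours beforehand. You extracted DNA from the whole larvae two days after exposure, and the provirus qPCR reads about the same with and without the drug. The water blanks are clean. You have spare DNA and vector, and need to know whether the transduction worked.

The usual response is to call any signal that survives AZT contamination, but that assumes the drug acts inside the worm. In intact schistosomula, expect treated larvae to give roughly the untreated signal, or more, even when the vector integrates. Nevirapine is no reliable fix, although it needs no metabolic activation, and neither is an integrase inhibitor. The evidence is limited and the cause unknown, so check integration directly.

1. Expose fresh larvae to active, DNase-treated vector or a matched dose heated at 65°C for two hours. At 24–48 hours, early and late vector cDNA should be near background in the heated group.
2. Preamplify between vector and host retrotransposons with two independent anchor sets, then run vector qPCR. Divide preamplified copies by copies in equally diluted, unamplified DNA. Active vector should clearly exceed heated vector.
3. Sequence vector–genome junctions, counting separately those where the terminal CA of the long terminal repeat directly meets host DNA.

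Accept transduction if heating abolishes the signal and authentic junctions are present. Otherwise, suspect plasmid carryover or unintegrated DNA. Test mCherry expression separately.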